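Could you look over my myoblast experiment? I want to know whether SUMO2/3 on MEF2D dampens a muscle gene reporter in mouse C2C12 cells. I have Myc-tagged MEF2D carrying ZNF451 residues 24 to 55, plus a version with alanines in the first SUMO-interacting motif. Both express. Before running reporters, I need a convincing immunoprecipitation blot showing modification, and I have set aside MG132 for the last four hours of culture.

I would make two changes. First, keep MG132 out of the main experiment. Although meant to preserve conjugates, it can reduce them on these fusions, probably because SUMO2/3 piles up elsewhere and leaves the module short of supply.

Second, mutate the other motif as well. Your current control could retain enough activity to affect the reporter, making a real SUMO effect look independent of SUMO.

Express the intact fusion, double mutant, unfused MEF2D and a noncleavable MEF2D-SUMO2 standard for 24 to 48 hours. Treat a spare fusion well with 5 µM ML792 for four hours, which should erase true conjugates. Lyse cold with 20 mM N-ethylmaleimide, pull down Myc, and probe for Myc and SUMO2/3. Divide each SUMO2/3-to-Myc ratio by the standard's ratio to approximate the modified fraction, remembering that chains inflate it.

Laboratories have had mixed results with proteasome inhibition, and myoblasts may behave differently. Compare vehicle and MG132 on the side, and use the drug only if it gives a reproducible gain.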